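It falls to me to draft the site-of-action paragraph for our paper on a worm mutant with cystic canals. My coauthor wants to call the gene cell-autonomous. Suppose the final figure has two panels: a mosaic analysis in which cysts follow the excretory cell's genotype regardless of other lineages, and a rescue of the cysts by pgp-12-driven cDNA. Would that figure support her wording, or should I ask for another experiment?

I would hesitate if the rescue stood alone. Existing pgp-12 reporters are active in other embryonic tissues, so I could then say only that it was consistent with action in the excretory cell, and I would ask for a cleaner driver such as the 785 bp T28H11.8 promoter. But the mosaics tie the defect to that cell's genotype without relying on promoter specificity. They establish autonomy, and the rescue agrees with them. For that figure, I will present the mosaics first, keep “cell-autonomous,” and request no further experiment.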